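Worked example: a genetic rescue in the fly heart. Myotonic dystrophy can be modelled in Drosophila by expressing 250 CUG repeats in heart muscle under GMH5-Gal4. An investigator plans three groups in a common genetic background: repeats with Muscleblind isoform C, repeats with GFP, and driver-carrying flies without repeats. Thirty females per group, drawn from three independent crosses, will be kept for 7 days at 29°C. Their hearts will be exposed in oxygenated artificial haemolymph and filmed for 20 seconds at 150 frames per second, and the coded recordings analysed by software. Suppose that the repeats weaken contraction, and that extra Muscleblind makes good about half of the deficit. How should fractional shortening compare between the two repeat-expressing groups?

Fractional shortening is the difference between diastolic and systolic diameters divided by the diastolic diameter, so weaker contraction lowers it. If this experiment gave a false rescue despite satisfactory controls, the likeliest blind spot would be the GFP group, since no group tests GFP alone. Should GFP worsen the repeat-expressing heart, simply replacing it with Muscleblind would look beneficial.

Strong GFP expression can burden muscle, and 29°C increases Gal4 activity. However, to mimic this result, GFP would have to cause about half of the entire deficit. It is usually well tolerated, and these flies are only a week old, so any contribution is likely to be small beside that of 250 CUG repeats.

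A second possibility is that another UAS transgene competes for Gal4 and reduces repeat expression. That would matter against flies carrying repeats alone, but both groups here carry a second UAS construct, so the competition should be approximately matched. This is the reason for including GFP. Temperature, sex, age, background and dissection are also shared.

Fractional shortening should therefore be higher with Muscleblind isoform C than with GFP, lying about halfway between the GFP group and the flies without repeats. For illustration, if healthy hearts shortened by 40% and repeat-plus-GFP hearts by 28%, the Muscleblind hearts would shorten by about 34%. The design supports reading that difference as a partial rescue.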